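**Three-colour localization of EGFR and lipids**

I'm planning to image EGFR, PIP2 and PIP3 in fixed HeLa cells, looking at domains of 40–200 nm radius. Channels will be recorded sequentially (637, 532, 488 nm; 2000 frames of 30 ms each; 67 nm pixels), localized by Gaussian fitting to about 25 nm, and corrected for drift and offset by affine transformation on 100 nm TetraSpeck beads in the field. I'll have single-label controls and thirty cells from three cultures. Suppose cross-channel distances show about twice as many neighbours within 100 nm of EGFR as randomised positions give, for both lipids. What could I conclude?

The signal begins with molecules in a membrane, passes through fixation and labelling, and ends as coordinates compared with a random distribution. At the first step, aldehydes immobilise EGFR much better than lipids. Phosphoinositides can remain mobile, be extracted by detergent or be gathered by multivalent probes, while protein-bound lipid may escape labelling. This can alter domain sizes, but producing a twofold cross-channel excess would require preferential retention or gathering near EGFR. Nothing stated establishes that, although the measurement does describe only the accessible lipid that survives preparation.

Next, each channel takes 60 seconds to record, during which the stage can drift. Beads in the field report both drift and chromatic offset, and should leave residual errors of roughly 10–20 nm. Combined with 25 nm precision in each channel, that gives about 40 nm of uncertainty in relative position. Errors would need to approach 100 nm to erase the association, and they would generally weaken it. They could distort the smallest domains, but would not plausibly create this excess. The beads themselves must be excluded from counting, and the single-label controls cover bleed-through.

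Finally, coordinates become neighbour counts. Repeated blinking raises observed and randomised counts alike, so the choice of randomisation area matters more. A twofold artefact would require about half that area to lack membrane, or the labels to share substantial folds. That is possible at edges and ruffles, but unlikely within a flat region of the cell footprint.

With randomisation confined to such membrane, the supported conclusion is that labelled PIP2 and PIP3 are each enriched about twofold within 100 nm of EGFR in these fixed cells. Residual misalignment does not undermine that reading. The result does not establish direct binding, exact domain sizes, or that both lipids surround the same receptors.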